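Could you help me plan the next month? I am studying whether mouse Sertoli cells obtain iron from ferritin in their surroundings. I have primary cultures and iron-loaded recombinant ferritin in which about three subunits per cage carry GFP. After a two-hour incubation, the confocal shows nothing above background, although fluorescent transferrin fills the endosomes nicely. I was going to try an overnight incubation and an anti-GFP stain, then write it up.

I would spend the month measuring recovery from iron starvation. Three tags divided by perhaps 3,000 iron atoms is one per thousand, whereas labeled transferrin has on the order of one per atom. Your cells could acquire plenty of iron and stay dark. Staining might overcome faintness, but it cannot help if GFP prevents binding, and we do not know whether either is happening.

In week one, establish mild deficiency with deferoxamine, then remove it. Verify that transferrin receptor mRNA has risen and that the cells still internalize and recycle transferrin. This matters most, because recipients must both need iron and be able to process it.

In week two, supply untagged loaded ferritin without serum and follow that transcript by quantitative PCR. It should drop below medium-only levels if iron arrives. Use loaded transferrin as your positive control.

Then exclude alternatives. Ferritin should outperform empty cages, heat-denatured ferritin, and equivalent free iron. Sertoli cells secrete transferrin, so check that rescue survives knocking it down.

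Describe success as indirect evidence of iron supply, leaving the entry route open.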